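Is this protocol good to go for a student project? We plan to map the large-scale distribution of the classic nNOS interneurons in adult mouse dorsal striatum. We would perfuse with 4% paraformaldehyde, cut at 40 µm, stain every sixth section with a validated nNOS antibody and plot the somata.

Best answer: You might fear counting a cell twice, but your sections are too far apart for that.

The subtler issue is relying on one antibody in crosslinked tissue, where an inaccessible site can pass for missing protein. Huntingtin clumps can look hollow with one antibody yet solid with another, probably because the first one's site is less available inside. Similarly, 4% paraformaldehyde probably masks nNOS in many hippocampal neurons, and counting those calls for brief 1% fixation.

To spoil a map, though, masking has to push cells below detection. Your striatal interneurons are a textbook strongly expressing population, and they stain intensely after ordinary 4% fixation.

Run the protocol as written. Perfuse with 4%, plot the stained somata within consistent striatal boundaries, and summarise their distribution for each mouse.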